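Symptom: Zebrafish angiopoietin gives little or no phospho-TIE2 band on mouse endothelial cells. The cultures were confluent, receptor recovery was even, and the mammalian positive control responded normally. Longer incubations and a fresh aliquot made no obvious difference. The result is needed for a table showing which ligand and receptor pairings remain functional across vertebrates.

Entering "nonfunctional" could mislabel a weak agonist, because extraction mixes any activated junctional TIE2 with the unresponsive majority.

**Remedy:** Expose confluent coverslips to ligand, vehicle or positive control for one hour, then immunostain total and Tyr992-phosphorylated TIE2. Define hundreds of cell contacts per condition using only the total channel. Compute their background-corrected phospho/total ratios. Score the pairing as weakly active if ratios reliably exceed vehicle over at least three independent runs. A negative entry requires negative imaging with working controls. Validation beyond human cells is lacking, so include a TIE2 knockdown.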